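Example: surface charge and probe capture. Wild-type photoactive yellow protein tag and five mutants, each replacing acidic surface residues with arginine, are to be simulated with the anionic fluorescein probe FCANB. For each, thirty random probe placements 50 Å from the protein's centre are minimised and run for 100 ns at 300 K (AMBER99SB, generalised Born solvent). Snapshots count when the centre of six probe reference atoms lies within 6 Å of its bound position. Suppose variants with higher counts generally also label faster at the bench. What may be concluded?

Replacing an acidic residue with arginine makes the protein's net charge about two units more positive. This should reduce repulsion of the anionic probe and, if the change is suitably placed, increase the time it spends near the binding site. The snapshot count measures that occupancy, and more time near the site gives more opportunities for the covalent labelling reaction.

One might wonder whether continuum solvent undermines the comparison, since generalised Born models omit individual bridging waters and can overstabilise salt bridges. That would matter for a claim about an exact binding pose or an absolute binding energy. Here, however, the criterion only asks whether the centre of six atoms lies within 6 Å of a target, a tolerance of roughly two water diameters. It mainly reflects approach under longer-range electrostatics, which a continuum describes reasonably well. All six proteins share the same probe, solvent model and sampling scheme, and exaggerated attraction would be more likely to stretch their differences than to reverse the overall trend. The bench rates, obtained in real water, independently follow that trend. The approximation is adequate for this comparison.

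The results therefore support the conclusion that making the tag's surface less negative speeds FCANB labelling by favouring probe capture near the binding site. The counts serve as a useful qualitative guide to which of these variants will label faster.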